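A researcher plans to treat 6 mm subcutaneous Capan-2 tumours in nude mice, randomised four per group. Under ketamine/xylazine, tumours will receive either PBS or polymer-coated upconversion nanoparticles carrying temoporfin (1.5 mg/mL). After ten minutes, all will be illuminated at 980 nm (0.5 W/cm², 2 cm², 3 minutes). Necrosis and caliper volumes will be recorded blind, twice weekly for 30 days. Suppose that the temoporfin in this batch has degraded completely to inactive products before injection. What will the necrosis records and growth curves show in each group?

The obvious expectation is that neither group responds. The nanoparticles convert 980 nm light into visible emission, but without intact temoporfin there is no photosensitiser to turn that emission into singlet oxygen. The PBS group has no photosensitiser either.

What could undo this is heating, because water absorbs at 980 nm and a sufficient dose can burn a tumour without any drug. Here the exposure is 90 J/cm² over three minutes. Taking an absorption coefficient of roughly 0.4 per cm gives a rise of roughly 10 °C before allowing for conduction and blood flow. Superficial tumours in anaesthetised mice usually start in the low 30s °C, so they should reach at most the low 40s, and only briefly. Necrosis within minutes needs temperatures nearer 50 °C. At this concentration the particles absorb far less than the tissue water, so the mild warming will be essentially the same in both groups.

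The obvious expectation therefore holds. Neither group should show treatment-related necrosis or scabbing in the days after illumination, although some spontaneous necrosis may appear in either as the tumours enlarge. Both sets of tumours will keep growing over the 30 days, with overlapping curves that differ only by the scatter expected from four mice per group.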